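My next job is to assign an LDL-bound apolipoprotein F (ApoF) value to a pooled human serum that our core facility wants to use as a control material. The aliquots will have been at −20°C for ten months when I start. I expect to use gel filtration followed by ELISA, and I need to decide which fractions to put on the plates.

First I should run an old aliquot beside fresh serum, neither hypertriglyceridemic, and assay ApoF all the way from before LDL to past albumin. Plating only LDL could give me a low value with no warning.

My reason comes from one laboratory's experience with human plasma at −80°C. There, the LDL peak is reliable for two months but loses around a fifth of its ApoF by six, and most in the long run. A peak appears at 96 kDa, probably ApoF that has come off LDL. Serum at −20°C may behave differently, hence my check. A quick freeze-thaw test won't substitute, since the plasma profile survives several cycles.

I'll locate LDL by cholesterol and 96 kDa by size standards, then total concentration times volume for each peak. Clearly measurable LDL ApoF with no new peak would suggest that LDL alone suffices. A new peak in just the old aliquot would support adding the two, dividing by the volume loaded, and calling the value an estimate. I'll book a fresh draw and order enough plates for both full profiles.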